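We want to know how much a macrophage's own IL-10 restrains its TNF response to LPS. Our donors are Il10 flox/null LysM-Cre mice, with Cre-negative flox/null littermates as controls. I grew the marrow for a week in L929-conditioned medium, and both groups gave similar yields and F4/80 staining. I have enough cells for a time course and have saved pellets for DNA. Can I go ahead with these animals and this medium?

A TNF comparison rushed through without checking deletion could understate the effect, because any cells that retain Il10 will supply the cytokine to their neighbors. That calls for routine validation, but your design is sound.

A flox/null cross becomes suspect when progenitors need the targeted gene to survive. With Casp8, a single excision may kill them early and leave undeleted cells to take over. There, flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF is the better starting point, although labs have had mixed results and each must verify deletion. Your target is Il10, which marrow does not need to produce macrophages. Early excision carries no such penalty, so the null allele should simply help.

Keep your mice and use one batch of L929 medium for both groups. Confirm excision by PCR on the saved pellets. Plate equal cell numbers, add 10 ng/mL LPS, and collect supernatants at 3, 6 and 12 hours alongside unstimulated wells. Measure IL-10 to confirm its loss, then compare TNF, treating each mouse as one replicate.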